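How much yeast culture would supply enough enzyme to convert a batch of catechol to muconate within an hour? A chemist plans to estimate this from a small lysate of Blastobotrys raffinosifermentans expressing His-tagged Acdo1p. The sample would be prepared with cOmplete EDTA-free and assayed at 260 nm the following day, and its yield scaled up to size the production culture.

Product formation raises absorbance, so the slope, corrected for empty vector, gives U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

This counts only surviving activity. Assuming yield scales proportionally, culture required = units needed / (original units per litre × surviving fraction).

A day's refrigeration leaves about half, doubling the estimate. The cocktail can leave under a tenth, inflating it over tenfold. Liquid-nitrogen freezing leaves nothing to scale. Therefore, size the culture from fresh, unfrozen, cocktail-free lysate, and prepare the working batch likewise.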